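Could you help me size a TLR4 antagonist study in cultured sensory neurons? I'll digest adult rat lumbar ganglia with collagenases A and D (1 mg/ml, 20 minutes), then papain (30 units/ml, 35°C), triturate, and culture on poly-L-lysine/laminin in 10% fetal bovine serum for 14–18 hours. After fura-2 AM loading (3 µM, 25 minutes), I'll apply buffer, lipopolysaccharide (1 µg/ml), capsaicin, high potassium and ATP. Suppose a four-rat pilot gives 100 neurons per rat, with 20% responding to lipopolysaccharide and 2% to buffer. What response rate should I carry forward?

The counted response begins with receptors that must survive dissociation. Papain could trim surface TLR4, but 14–18 hours allows replacement, and any remaining loss is already included in the pilot rate. The same holds for neurons lost during trituration and for TLR4 induced in satellite cells. These could affect claims about which cells carry TLR4 in intact ganglia, but would alter the planning rate only if the preparation changed between pilot and study.

Next, lipopolysaccharide must produce a calcium rise. Some responses could bypass TLR4 through TRPA1, although that route is more prominent at higher concentrations, and the antagonist experiment itself tests TLR4 dependence. Applying lipopolysaccharide before capsaicin, potassium and ATP avoids their carryover. Finally, spontaneous or application-related transients enter the count, but buffer yields only 8 of 400 neurons against 80 for lipopolysaccharide.

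Carry forward 20% for lipopolysaccharide plus vehicle, with a 2% floor, leaving about 18 percentage points available to block. The pilot's 95% interval is roughly 16–24% before allowing for variation between rats. Halving the specific response would give 11%, requiring roughly 250 neurons per arm for 80% power at two-sided 5% significance. Split each rat's culture across arms and increase that number according to the pilot's variability.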